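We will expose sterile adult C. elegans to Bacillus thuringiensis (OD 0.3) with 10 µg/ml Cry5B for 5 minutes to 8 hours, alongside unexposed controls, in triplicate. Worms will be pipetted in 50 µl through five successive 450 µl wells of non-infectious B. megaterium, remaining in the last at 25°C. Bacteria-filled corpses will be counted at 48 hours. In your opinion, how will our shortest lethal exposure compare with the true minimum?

Let's first ask whether exposure really stops when we move the worms. Each transfer dilutes tenfold, so five give 100,000-fold. Cry5B ends at about 0.1 ng/ml, and, taking OD 0.3 as roughly ten million cells per ml, some tens of B. thuringiensis reach the last well. Those could multiply, but this crystal-dependent infection needs toxin, which is now far below an effective dose. Assuming the strain makes no Cry5B itself, fresh infections in that well are unlikely to shorten our apparent minimum. Whatever the worms have already swallowed is part of the exposure we want to measure.

Next we consider handling time. The first wash still holds 1 µg/ml toxin, so lingering there extends exposure. With prompt transfers, we add perhaps a minute at reduced dose, which matters only around the 5-minute point.

We should therefore expect our shortest lethal exposure to be a fair estimate of the true minimum for death by 48 hours, equal to it or somewhat longer because we sample discrete times. The minimum lies between the last negative and first positive exposures. If 5 minutes already kills, we report about 5 minutes or less.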